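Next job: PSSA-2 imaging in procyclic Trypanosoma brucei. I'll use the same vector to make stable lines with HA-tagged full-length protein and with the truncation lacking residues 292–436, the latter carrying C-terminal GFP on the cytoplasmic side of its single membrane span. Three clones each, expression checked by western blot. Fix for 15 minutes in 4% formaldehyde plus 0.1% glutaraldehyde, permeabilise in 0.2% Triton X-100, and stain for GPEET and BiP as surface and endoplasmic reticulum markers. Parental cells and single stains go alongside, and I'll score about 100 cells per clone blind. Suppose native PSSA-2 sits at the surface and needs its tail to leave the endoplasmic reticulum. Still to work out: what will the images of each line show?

Removing residues 292–436 takes away the cytoplasmic tail while leaving the signal sequence and membrane span, so the truncated protein should still enter the endoplasmic reticulum and remain anchored there. On the stated assumption, it then lacks what it needs for export.

The main concern is that the two constructs carry different tags. To change the predicted images, GFP would have to restore export or HA would have to block it. GFP carries no export signal and is unlikely to substitute for the tail, while its cytoplasmic position allows normal folding and fluorescence. HA is small and usually tolerated unless it disrupts a targeting motif. The mismatch therefore leaves the prediction intact, although a full-length GFP fusion would strengthen a later claim that tail loss alone causes retention.

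Fixation is a second consideration. Glutaraldehyde adds autofluorescence, and Triton can extract membrane proteins, including GPI-anchored GPEET. However, 0.1% glutaraldehyde with formaldehyde helps hold these proteins in place and generally preserves GFP fluorescence with modest background. The parental cells and single stains will reveal background or bleed-through large enough to matter.

The full-length HA line should show a continuous outline of the cell, overlapping GPEET in cells expressing that marker, perhaps with a little internal signal from protein in transit. The truncated GFP line should show a ring around the nucleus and a reticular network through the cytoplasm, overlapping BiP and lacking a continuous surface rim. Some reticulum lies close beneath the plasma membrane in these slender cells, so the perinuclear ring and BiP overlap are the best features to score. Clones may differ in brightness but should share their construct's pattern, and parental cells should show the markers with only background in the tag channels.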